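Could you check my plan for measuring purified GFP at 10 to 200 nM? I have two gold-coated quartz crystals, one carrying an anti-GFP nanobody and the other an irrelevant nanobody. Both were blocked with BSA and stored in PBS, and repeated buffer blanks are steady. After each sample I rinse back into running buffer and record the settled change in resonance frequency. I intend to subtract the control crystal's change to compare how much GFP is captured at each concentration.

Go ahead with that subtraction. Extra preparation becomes relevant when nanobody-coated gold is read by open-circuit potential or transistor gating. There, proteins that rinse away can still shift a BSA-blocked control's potential, and subtraction turns that shift into apparent signal. Overnight conditioning in dilute lysozyme is meant to suppress that electrical effect.

You are reading resonance frequency after a rinse, which reports retained material, so protein that has washed off contributes nothing. Keep your PBS storage, read both crystals in the same buffer at the same temperature, and plot their difference against concentration.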